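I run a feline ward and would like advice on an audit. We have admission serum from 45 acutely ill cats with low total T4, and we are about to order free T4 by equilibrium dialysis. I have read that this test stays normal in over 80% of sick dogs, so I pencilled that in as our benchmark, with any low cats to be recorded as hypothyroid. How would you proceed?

Drop that benchmark, since it includes dogs with normal total T4 and flatters performance in the rest. In euthyroid dogs with low total T4, normal results range from about two in five to almost all. That evidence is mixed, the spread is unexplained, and measurement conditions can matter greatly. It may not transfer to cats, so request your laboratory's figures for sick euthyroid cats with low total T4. Record low results as unresolved and repeat them after recovery. Two to four weeks after discharge is the canine interval, so check that it suits your patients.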